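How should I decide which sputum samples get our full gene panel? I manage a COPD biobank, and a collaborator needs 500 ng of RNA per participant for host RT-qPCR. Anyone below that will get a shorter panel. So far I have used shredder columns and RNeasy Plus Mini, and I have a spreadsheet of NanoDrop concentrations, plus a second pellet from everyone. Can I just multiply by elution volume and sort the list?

Don't allocate yet, because bacterial DNA may be pushing samples over your threshold. Sputum bacteria probably survive lysis and shredding, so their DNA escapes the eliminator column and is counted as RNA. Repeated DNase treatment would damage your material. Vortex the spare pellets, about a million cells each, for 5 minutes in RLT Plus with mixed 0.5 and 1.0 mm ceramic beads. Spin at 12,000 × g for 1 minute, run the supernatant through the eliminator, purify and remeasure. The evidence is modest, so confirm clearance by universal bacterial PCR without reverse transcription before ranking.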